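Can a ratio double while its numerator stands still? On Western blots, phosphorylated AKT is commonly divided by total AKT. Long exposure to certain inhibitors of this kinase can lower the total, for unexplained reasons, and halving it would double the apparent phosphorylation. Any denominator that treatment depletes will push a result upwards.

**Exercise**

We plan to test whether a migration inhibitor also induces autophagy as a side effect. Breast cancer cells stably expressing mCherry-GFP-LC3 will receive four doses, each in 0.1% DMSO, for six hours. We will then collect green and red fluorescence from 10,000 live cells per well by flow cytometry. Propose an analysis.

**Solution**

Like total AKT, mCherry seems to report how much protein is present, yet treatment can deplete it. Here the reason is known: lysosomes degrade it after their acid has dimmed GFP. Red can fall nearly as much as green by six hours, lifting GFP/mCherry back towards the vehicle value and wrongly clearing the drug. Because laboratories obtain mixed results, first follow both colours through a starvation time course in your cells.

Then keep the channels apart. Dose a line expressing mCherry-GFP without LC3 in parallel, and calculate, for each colour, R = (treated/vehicle in the reporter line) / (treated/vehicle in the control line). Plot autolysosome formation, 1 − R(GFP), against degradation, 1 − R(mCherry), at every dose. Loss of both beyond vehicle variation supports complete flux, whereas green loss alone suggests that degradation is lagging.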